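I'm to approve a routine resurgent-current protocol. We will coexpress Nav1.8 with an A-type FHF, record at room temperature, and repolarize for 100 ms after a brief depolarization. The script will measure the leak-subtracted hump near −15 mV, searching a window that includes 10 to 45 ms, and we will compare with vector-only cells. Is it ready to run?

We are naming a delayed signal after one mechanism, which overcounts if something else supplies it. For lateness itself to be a warning, the real event must be over early, leaving another to be measured. That happens in Nav1.9. Its FHF-mediated resurgence peaks around 2 ms, and its slow, sustained current, probably window current, needs no FHF and should be neither counted nor subtracted.

But our channel is Nav1.8. Its resurgent current really does peak after roughly 10 to 45 ms, and is largest near −15 mV. The script looks exactly where the target is, and an early window would miss the peak. I'll keep the later window and run the protocol as written.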